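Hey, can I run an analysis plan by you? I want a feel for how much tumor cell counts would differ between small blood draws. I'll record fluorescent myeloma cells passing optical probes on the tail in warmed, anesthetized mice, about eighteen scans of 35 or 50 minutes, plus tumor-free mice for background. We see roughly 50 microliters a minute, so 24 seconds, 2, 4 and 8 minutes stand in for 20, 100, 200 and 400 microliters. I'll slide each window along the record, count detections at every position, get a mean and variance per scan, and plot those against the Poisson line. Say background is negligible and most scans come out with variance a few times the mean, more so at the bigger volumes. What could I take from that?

Let's start with the sliding windows, since we count each cell many times. Could that manufacture extra variance? Each window of a steady Poisson stream still has variance equal to its mean, however much it overlaps its neighbors. Overlap just means we have fewer independent observations than positions. Because we estimate the mean from the same short record, our variance actually comes out low, by roughly a quarter for 8-minute windows in 35 minutes and about 1% for 24-second windows. That cannot explain a severalfold excess across most scans.

Next, we're using time as a stand-in for volume. If the detection rate wanders, the variance-to-mean ratio is roughly one plus the mean count times the rate's squared coefficient of variation. With 50 cells per window, 20% variation gives us a ratio of three. Slow fluctuations would thus naturally show up more at larger volumes. They could reflect cell concentration, tail flow or both, and any flow contribution would not carry over to a draw of fixed volume.

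So we can conclude that counts in these blood-equivalent windows vary more than steady Poisson sampling predicts, and the overlap doesn't undermine that. A ratio of four means twice the expected standard deviation, such as 25 ± 10 cells instead of 25 ± 5. Larger samples should still improve relative precision, but by less than Poisson predicts. We can use this as an estimate of draw-to-draw variability, assuming reasonably steady flow, without claiming it identifies clumping or bursts of shedding.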